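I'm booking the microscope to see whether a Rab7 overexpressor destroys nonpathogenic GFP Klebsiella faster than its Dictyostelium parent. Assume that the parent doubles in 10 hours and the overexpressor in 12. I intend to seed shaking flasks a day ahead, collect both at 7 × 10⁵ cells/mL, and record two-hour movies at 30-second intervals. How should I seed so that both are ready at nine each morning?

Settle the target before the timetable, because your target puts the comparison line close to its best performance. A gain is hard to demonstrate against a standard that leaves so little to gain: the two sets of measurements crowd together at the end of the scale.

Parent cells collected that sparse dispose of Klebsiella in 3–5 minutes. Any benefit from Rab7 would have to appear inside ten frames or fewer, so perfectly punctual cultures could still give you a false negative.

You need a slower parent. It happens that growing these amoebae to 2–5 × 10⁶/mL delays destruction roughly three- to sixfold, to a half-life around 17 minutes, while ingestion appears normal. Spend your first booking on the parent alone, at 0.7, 2, 3.5 and 5 × 10⁶/mL. Adopt the lowest density at which median fluorescence survival is 15–20 minutes and the cells still crawl and feed well.

Then seed each line at that target divided by 2^(t/d), where t is growth time and d is its doubling time. For 3 × 10⁶/mL after 24 hours, seed the parent at 5.7 × 10⁵/mL and the overexpressor at 7.5 × 10⁵/mL. Count both before every session, since a denser parent could make Rab7 look falsely effective.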